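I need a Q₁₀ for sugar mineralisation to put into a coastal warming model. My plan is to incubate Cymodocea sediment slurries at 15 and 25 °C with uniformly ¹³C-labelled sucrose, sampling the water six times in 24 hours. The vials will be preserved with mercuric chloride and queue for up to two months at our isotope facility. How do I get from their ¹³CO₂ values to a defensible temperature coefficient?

A slurry cannot release more labelled carbon than its substrate has lost. That gives you a check you need, because water from sucrose-amended seagrass slurries sometimes shows signs of continuing metabolism after a nominally large mercury dose. Any ¹³CO₂ added in the queue could distort either slope and move Q₁₀ in either direction.

1. **Split the samples.** Take 5 ml at each time, zero included. Immediately freeze 2 ml at −20 °C. Put 3 ml into a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, and record that it was dosed and mixed.

2. **Test the wait.** Poison replicate vials of live slurry water, then add label. Read half immediately and half after two months, storing labelled poisoned sterile water and labelled unpoisoned slurry water beside them. Any stored poisoned sample clearly above the fresh and sterile ones shows failing preservation, without revealing why. In that case, verify dosing and mixing, shorten storage and retest. If only unpoisoned vials gain ¹³CO₂, retain the dose and keep freezing. If none gain, repeat with active slurry.

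3. **Calculate the limit.** Measure labelled sucrose, S, in the frozen portions by GC–MS. In molar units, label lost is L = 12 × (S at zero − S at sampling).

4. **Screen each vial.** Calculate E = total inorganic carbon concentration × (¹³C atom fraction − natural atom fraction). Exclude and report the vial if E − L exceeds the combined measurement error. Passing does not prove good preservation, since biomass and other products take up part of L. The procedure has been put to work before, but how much it improves on simple poisoning has not been established.

5. **Fit the rates.** Regress the retained E values on time over each bottle's initial linear period, and normalise to sediment mass.

Your temperatures are ten degrees apart, so divide the mean rate at 25 °C by that at 15 °C. Report this Q₁₀ with its uncertainty across bottles and the exclusions at each temperature.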